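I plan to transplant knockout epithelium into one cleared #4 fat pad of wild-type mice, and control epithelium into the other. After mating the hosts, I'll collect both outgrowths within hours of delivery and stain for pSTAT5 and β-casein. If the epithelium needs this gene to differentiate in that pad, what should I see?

Taking a single position can be risky when it has to speak for others that behave independently. In dams with underweight pups, #3 may involute while #4 markers remain normal, so that question requires both.

Your question, though, concerns only the grafts. All the knockout epithelium sits in a pad that you are collecting, and nothing is being inferred about the host's total milk supply. Sampling #4 alone is right for a local transplant.

If the gene is needed, expect poorer alveolar differentiation and weaker β-casein on the knockout side, with lower pSTAT5 if that pathway is affected. Confirm that both grafts took, stain them together, and compare them as pairs within each host.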